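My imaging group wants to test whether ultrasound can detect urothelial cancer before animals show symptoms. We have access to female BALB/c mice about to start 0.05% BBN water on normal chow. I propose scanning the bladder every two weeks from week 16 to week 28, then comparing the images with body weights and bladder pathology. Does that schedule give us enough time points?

Aim the probe at the kidneys and ureters as well, and start much earlier. With this strain, sex, and feed, the great majority of evaluable mice develop carcinoma of the renal pelvis or ureter by weeks 17–20. Only about one in six develops bladder cancer. A mouse could therefore die of invasive disease while its bladder scans and slides agree that it has no tumor.

1. Scan at baseline and from week 4, since invasion can appear around week 8. End near week 17 and budget for deaths before that.

2. Log weight, water use, hunching, and hematuria throughout. Regard decline as upper tract cancer, provisionally.

3. Validate against sections of both renal pelves, both entire ureters, and the bladder from all animals, including early deaths. Score each site separately. Dilation on ultrasound does not itself prove cancer.

4. Hold the feed constant, because a purified diet may move disease away from the upper tract.

The evidence for these timings is slim, so try a small group first. Reduced drinking, or decline without invasive upper tract tumors, calls for another explanation.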